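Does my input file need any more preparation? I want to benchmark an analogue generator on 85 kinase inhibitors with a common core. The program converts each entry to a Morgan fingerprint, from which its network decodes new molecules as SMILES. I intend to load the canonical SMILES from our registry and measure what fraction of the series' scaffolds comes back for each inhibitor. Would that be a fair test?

Yes, your registry strings are fine.

Input preparation matters a great deal when a network reads SMILES tokens and was trained on randomised, aligned pairs. For ANNalog on orexin-2 antagonists sharing a core, canonical inputs miss most scaffolds, and randomised strings that open with the core recover roughly two to four times as many.

Your network, however, receives a Morgan fingerprint. That is calculated from the molecule's atoms and bonds, so every valid way of writing the same structure gives the same vector. Moving the core to the front of the string cannot change anything the network sees.

You can therefore run the ordinary benchmark.

1. Check that all 85 entries parse, remove duplicates, and treat salts and charges as the model expects. Those choices can alter the structure and hence its fingerprint.

2. Calculate the Bemis–Murcko scaffold of every inhibitor. The distinct scaffolds form your reference set.

3. Submit one canonical string per inhibitor, using the fingerprint settings with which the model was trained.

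4. Generate the same number of outputs for each input. Be as generous as your hardware allows, because a small budget gives fewer chances to find each scaffold.

5. Discard invalid outputs and extract scaffolds from the rest with the code you used for the reference set. Canonicalise the scaffold strings so that each scaffold is counted once.

6. Remove the input's own scaffold from both the reference set and the recovered set. Recall is the number of remaining reference scaffolds recovered divided by the total remaining in the reference set.

7. Average recall over the inhibitors, and report it with the output budget and decoding settings.

If the score is low, the atom order in your file will not be the reason. Load the canonical SMILES and run the test as planned.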